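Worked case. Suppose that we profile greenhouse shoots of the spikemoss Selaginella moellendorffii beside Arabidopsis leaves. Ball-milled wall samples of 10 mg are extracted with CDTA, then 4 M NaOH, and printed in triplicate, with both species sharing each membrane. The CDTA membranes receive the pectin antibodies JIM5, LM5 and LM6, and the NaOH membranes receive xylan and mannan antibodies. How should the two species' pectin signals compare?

Uneven colour development between membranes is the usual concern, but both species are developed on the same sheet. More consequential is that each probe sees just one fraction of each sample. A signal from one fraction depends both on how much target exists and on how much that solvent releases. If two materials give up the target at different steps, a difference in solubility looks like a difference in abundance.

Here CDTA readily releases Arabidopsis pectin, whereas spikemoss homogalacturonan, galactan and arabinan epitopes come out effectively only in NaOH. The reason is unknown, so this has to be learned as a fact about the lineage. Expect strong Arabidopsis spots and faint spikemoss spots, inviting the false conclusion that the spikemoss has almost no pectin.

For spikemoss, assign every pectin antibody to the NaOH extract first, and keep CDTA as stocks allow. Include JIM5. Although it prefers partly methyl-esterified homogalacturonan and alkali removes esters, it still detects the polymer in these 4 M NaOH extracts. Pair it with LM19, which recognises the unesterified form, to check for anything it misses. For this comparison, probe both extracts of both species, choose unsaturated spots representing equal starting wall mass, and report each antibody's two signals along with its alkali share, NaOH / (CDTA + NaOH).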